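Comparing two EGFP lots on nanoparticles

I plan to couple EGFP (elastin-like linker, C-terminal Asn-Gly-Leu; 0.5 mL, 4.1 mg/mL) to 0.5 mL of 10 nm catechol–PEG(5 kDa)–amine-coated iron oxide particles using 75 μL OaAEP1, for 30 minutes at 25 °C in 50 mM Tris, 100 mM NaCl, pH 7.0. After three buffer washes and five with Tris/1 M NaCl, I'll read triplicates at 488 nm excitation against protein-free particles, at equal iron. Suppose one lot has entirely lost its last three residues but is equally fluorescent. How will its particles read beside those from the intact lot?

The missing Asn-Gly-Leu is the recognition site for OaAEP1. The enzyme cleaves after Asn, releases Gly-Leu and transfers the protein to an amine on the particle. The truncated lot has lost the Asn itself, so it should undergo essentially no coupling, however well it fluoresces.

Could it still stick and give a similar signal? EGFP is mildly negative at pH 7 and the amines are positive, so some may adsorb during the incubation. However, five washes in 1 M NaCl should remove that electrostatically held protein, and the 5 kDa PEG layer limits contact with the iron oxide and resists other adsorption. Any residue should be small beside the covalently attached protein. Absorption of light by the particles affects both lots alike at equal iron.

Particles from the truncated lot should therefore read at or only slightly above the protein-free particles, while those from the intact lot should show clearly higher green fluorescence, peaking near 510 nm.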